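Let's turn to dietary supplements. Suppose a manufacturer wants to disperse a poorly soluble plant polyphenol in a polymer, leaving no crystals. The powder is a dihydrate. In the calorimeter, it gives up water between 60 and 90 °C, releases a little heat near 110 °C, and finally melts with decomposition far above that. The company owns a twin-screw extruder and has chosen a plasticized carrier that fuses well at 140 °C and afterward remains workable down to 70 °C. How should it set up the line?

Look at that little release of heat. It hints that losing water collapses the lattice, and that the molecules then build a new one. Between those events, they should be much easier to dissolve. If you pour everything into one hopper, the new crystals can form before the carrier has even fused.

So get the carrier ready first. Melt and knead it upstream, then cool it to about 75 °C, within the dehydration range and well short of recrystallization. Check the temperature of the melt itself. Only now do you add the dihydrate, from its own feeder, directly ahead of a 90° kneading block. It loses its order while being worked into fluid polymer. Leave out that kneading, and even a small dose can recrystallize.

To set the feeder, multiply dry throughput by the desired polyphenol fraction and divide by one minus the hydrate's water fraction. Begin around 10% loading. Don't predry the powder, because anhydrous crystals act as seeds.

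We are extrapolating from a single drug formulation here. Extrude anhydrous polyphenol the same way, and let polarized light microscopy tell you whether the hydrate helped.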